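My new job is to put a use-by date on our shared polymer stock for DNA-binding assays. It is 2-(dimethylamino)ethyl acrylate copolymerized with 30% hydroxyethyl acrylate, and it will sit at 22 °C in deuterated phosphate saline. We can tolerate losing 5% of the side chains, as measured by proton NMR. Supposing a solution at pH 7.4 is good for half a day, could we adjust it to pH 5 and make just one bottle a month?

Simple base catalysis would multiply that half day by 250 and give me four months. I can't use that figure, because this copolymer hydrolyzes only around ten times more slowly at pH 5. Nor can I take an average from a month-old bottle, since the reaction starts fast and then eases off.

I need the initial rate constant, k1, at pH 5 itself. My budget is B = −ln(1 − 0.05) = 0.051, and the conservative hold is B/k1. For this material that comes to about three days, a rough number because such small losses are hard to measure.

I'll dissolve a sample in the real formulation, keep it at 22 °C, and record its pH and spectrum immediately and on day three. If the pH moves, I'll strengthen the buffer and start again. NMR is good to about two percentage points, so the released dimethylaminoethanol must stay below 3%. If it does, the label will say three days. Otherwise I'll shorten the hold and retest. Either way, the monthly bottle is out.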